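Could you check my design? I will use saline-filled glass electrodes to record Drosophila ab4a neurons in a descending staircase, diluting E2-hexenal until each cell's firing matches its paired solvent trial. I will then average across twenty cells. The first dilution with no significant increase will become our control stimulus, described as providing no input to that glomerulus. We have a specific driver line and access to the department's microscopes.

Your staircase finds where the electrode stops detecting a response, and the glomerulus may still receive input there. In these neurons, terminal calcium imaging can detect an E2-hexenal response that averaged single-cell recordings miss, probably because it pools dozens of axons. The evidence covers only one dilution, with genotype differing between methods, so test your candidate directly.

1. Express GCaMP6f with your driver, open the head, and image a plane through both glomeruli by two-photon microscopy at 925 nm and 11 Hz.
2. Run upward through dilutions bracketing the candidate, interleaving solvent. Give three 500 ms pulses of each, 45 s apart.
3. Average the fractional fluorescence change, ΔF/F, over all pixels of both glomeruli and all three pulses.
4. Check whether the signal exceeds solvent and rises with concentration. If possible, record projection neurons at the candidate dilution too.

Report the staircase null as "not detected", with a confidence interval. If either added readout responds, reject that control and test a weaker one.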